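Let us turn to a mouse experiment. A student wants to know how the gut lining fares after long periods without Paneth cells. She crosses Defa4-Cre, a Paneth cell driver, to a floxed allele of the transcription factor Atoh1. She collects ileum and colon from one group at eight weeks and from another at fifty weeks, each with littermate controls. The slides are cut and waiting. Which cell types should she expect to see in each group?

Make a separate prediction for every age and region, and stain for every lineage that needs the deleted gene. At eight weeks, she should expect an ileum missing its Paneth cells. At fifty, she should expect one dominated by enterocytes, with goblet and enteroendocrine cells also scarce or gone. At both ages, the colon should have its usual colonocytes, goblet, enteroendocrine and tuft cells.

Reasoning from the driver's name misses two whole lineages, because a constitutive Cre model can keep its regional specificity while losing its cell type specificity. Perhaps rare recombined stem cells establish mutant crypts that accumulate, although that explanation is untested.

So she stains for lysozyme, MUC2 and chromogranin A, and compares counts per crypt-villus unit with littermates. She scores DCLK1 separately, because ileal tuft cells can arise without Atoh1. Colon provides her positive control for everything except lysozyme.

Those counts matter, since the pattern is only thinly documented, in mice overexpressing TNF. If it holds, only her young group can support conclusions about Paneth cells alone.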